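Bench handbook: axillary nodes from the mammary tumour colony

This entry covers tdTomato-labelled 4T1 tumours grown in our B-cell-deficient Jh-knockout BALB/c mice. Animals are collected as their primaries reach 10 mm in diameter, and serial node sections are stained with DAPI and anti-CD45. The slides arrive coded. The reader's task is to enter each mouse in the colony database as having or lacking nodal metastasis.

1. Count intact, nucleated, tdTomato-filled, CD45-negative cells in the ordinary way. This rule fails in immunocompetent hosts, where CD45-negative follicular dendritic cells store reporter shed by the tumour. Our mice lack B cells, so they form neither mature follicular networks nor the antibodies thought to load them.
2. Keep the existing panel, because CD21/35 and IgD would have no follicles to reveal.
3. Disregard red granules inside leukocytes, since macrophages ingest debris even without antibodies.
4. Enter each result against the cutoff agreed beforehand, so that all readers make the same call.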